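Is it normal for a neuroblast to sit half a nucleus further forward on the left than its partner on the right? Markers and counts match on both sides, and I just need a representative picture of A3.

Yes, that is normal. Neuroblast positions are stereotyped but not exact, and the two sides delaminate and divide independently, so partners often sit half a nucleus apart. A slight tilt in mounting can add to the offset. With matching markers and counts, there is nothing to investigate, and this A3 is fine to use if it is typical of your embryos.

For the picture, rotate the image so that anterior is up and the midline is vertical. Make a maximum projection of just the slices containing the neuroblast layer, checking that both partners are fully included, since extra depth brings in cells that obscure the pattern. If they lie at quite different depths, a slightly thicker projection usually does the job.

Crop to both hemisegments with a little of A2 and A4 for context, and apply the same linear brightness adjustment across the whole image. Mark the midline, label the pair and add a 10 micron scale bar. Green and magenta work well for a two-channel merge, with greyscale panels alongside if the overlap matters.

In the legend, give the stage, segment, view, projection depth and number of embryos examined. The offset needs no comment.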